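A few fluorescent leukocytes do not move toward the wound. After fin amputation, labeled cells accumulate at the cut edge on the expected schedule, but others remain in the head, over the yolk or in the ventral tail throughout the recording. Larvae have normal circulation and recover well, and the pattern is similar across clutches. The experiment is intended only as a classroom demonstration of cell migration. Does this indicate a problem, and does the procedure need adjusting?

No, this is normal, and the procedure needs no adjustment. Only a fraction of a larva's leukocytes respond to a fin wound. The attracting signals are strongest near the cut, so distant cells mostly carry on with their usual activities. Timely accumulation, good circulation and consistent results across clutches show that the demonstration is working.

The remaining cells are also where they should be. The ventral tail contains the caudal hematopoietic tissue, where blood cells develop and many leukocytes reside at this age. The head has resident macrophages, including microglia in the brain, and leukocytes are commonly found over the yolk.

For the class, frame the cut edge and part of the ventral tail together so that students can compare migrating and resident cells. One frame every minute or so for one to two hours makes a clear movie, and an uncut larva provides a useful comparison. If the session is short, cut some larvae three to four hours beforehand so that students can also see the accumulated cells.

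The cells that stay behind make a good discussion question: why might an animal avoid sending all of its defenses to one small injury?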